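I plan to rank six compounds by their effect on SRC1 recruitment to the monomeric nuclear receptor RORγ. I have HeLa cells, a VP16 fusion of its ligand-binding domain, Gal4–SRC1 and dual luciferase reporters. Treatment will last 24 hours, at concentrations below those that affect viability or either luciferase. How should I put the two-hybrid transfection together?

Toxicity and reporter inhibition are the usual fears, but your concentration range excludes both. More interesting is that you are expressing a receptor domain by itself. Proteins that lean on a companion for their shape can underperform alone. A shortened enzyme, for instance, can be inactive unless made alongside its partner, which probably keeps it from clumping.

Something similar affects the bile acid receptor FXR. In HeLa two-hybrid assays it can miss real coactivator recruitment unless its partner RXR is cotransfected, even though Gal4 binds the DNA. But that failure requires a dimer partner to be in short supply, and RORγ works as a monomer.

Use the ordinary mix of your two fusions, UAS–firefly reporter and Renilla control, with no RXR plasmid. Add compounds a day after transfection, read a day later, and divide each firefly/Renilla ratio by the vehicle ratio from the same mix.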